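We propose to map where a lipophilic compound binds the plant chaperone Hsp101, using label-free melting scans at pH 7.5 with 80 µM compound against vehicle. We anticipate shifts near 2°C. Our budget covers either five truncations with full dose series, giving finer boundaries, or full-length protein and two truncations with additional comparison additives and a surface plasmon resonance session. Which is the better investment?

Review: However many constructs it uses, the first option always sets a substance against its absence. Effects that a whole class of materials would produce are then ascribed to the one tested. Stem cell workers face this with lipid-protein delivery disks, which for unexplained reasons can boost cell numbers even when empty, flattering any cargo compared with buffer.

Your compound's greasiness could be that unacknowledged contributor. Deleting a hydrophobic surface would probably remove weak binding there, and you would publish sharp boundaries for a site that may not exist. Dose series would not protect you, since nonspecific binding also grows with concentration.

I favour the second option. In Hsp70, plain detergent can yield a 1–2°C shift that requires a particular domain, so such a shift need not signify a site. Other laboratories' findings are mixed, and Hsp101 needs its own check. Make your additives 80 µM CHAPS and a known ligand, on all three constructs with matched solvent. Measure the detergent's effect without assuming that it stabilises, as it may do the reverse. In the resonance session, require a plateau whose fitted maximum, for one site, is no greater than the immobilised protein response times the compound-to-protein molecular weight ratio. Assign a domain only if that holds and the truncations agree.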